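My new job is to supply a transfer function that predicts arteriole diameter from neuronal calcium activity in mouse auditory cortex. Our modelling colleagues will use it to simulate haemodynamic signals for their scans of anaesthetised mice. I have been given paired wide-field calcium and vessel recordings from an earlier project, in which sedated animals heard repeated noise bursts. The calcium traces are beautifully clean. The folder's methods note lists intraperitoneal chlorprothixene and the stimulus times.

My fit can only be as good as the diameter signal, and chlorprothixene can leave that almost flat while wide-field calcium looks normal. I could end up handing over a near-zero gain that describes the sedative. Rescaling would not recover a missing response.

I will look for a vascular spectral peak at the burst repetition frequency, but I should plan on new recordings. I want about 1% isoflurane with no chlorprothixene, since dilation then survives and may even grow. Above about 1.5%, it reportedly fades.

Once resting diameter is steady, I will record size- and depth-matched arterioles, spacing trials so that the delayed response finishes. I will convert the averaged traces to 100 × (diameter − baseline) / baseline and fit a kernel long enough to include the late peak.

The evidence is slim and labs report different outcomes, so I must first see dilation clearly exceeding silent-trial noise. I will also check that the scans use the same anaesthetic regimen. Isoflurane itself alters coupling, so a model of normal physiology would need awake data.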